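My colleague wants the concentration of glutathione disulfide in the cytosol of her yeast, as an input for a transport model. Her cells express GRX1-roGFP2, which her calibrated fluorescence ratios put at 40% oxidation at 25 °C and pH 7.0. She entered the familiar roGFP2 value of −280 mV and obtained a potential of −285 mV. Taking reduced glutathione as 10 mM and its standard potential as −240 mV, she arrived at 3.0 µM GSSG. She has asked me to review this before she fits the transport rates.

Her arithmetic is sound, but the concentration is probably about twice too high, because −280 mV belongs to free roGFP2. Although glutaredoxin is a catalyst, fusing it to the N-terminus changes the sensor protein and can lower its midpoint. The working value for GRX1-roGFP2 is −290 mV.

She should first redo the potential:

E = −290 + 12.85 ln(0.40/0.60) = −295.2 mV

No pH correction is needed at 7.0. She can then solve for the disulfide, with concentrations in mol/L:

[GSSG] = [GSH]² × exp[(E + 240)/12.85]

This gives about 1.4 µM. Because the potential sits in an exponent, a 10 mV error becomes a factor of 2.2, which her fitted transport parameters would inherit.

The evidence for the exact shift is limited. Since her model depends on it, she should titrate free and fused sensor side by side in degassed reduced/oxidized DTT buffers at pH 7.0, allowing 2–3 hours for equilibration, and use the fusion's fitted midpoint. The model documentation should state that midpoint and the pH.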